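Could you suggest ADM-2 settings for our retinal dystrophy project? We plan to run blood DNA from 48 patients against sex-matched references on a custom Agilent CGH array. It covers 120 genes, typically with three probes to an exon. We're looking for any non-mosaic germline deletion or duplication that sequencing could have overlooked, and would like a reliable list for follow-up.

Start with the fact that one pass mark will be applied to targets of very different sizes. A mark suited to the conspicuous ones tends to shut out real cases that can never give so much signal. In HIV serology, an antibody whose effect tops out at 35% inhibition is scored inactive under a 50% rule, however reproducible that effect is.

Your single-exon variants have a similar ceiling. ADM-2 credits length as well as amplitude, and they have just three probes to offer. Strict calling would leave some carriers looking negative.

So resist threshold 8. It can cost half your real calls and buys little precision, because broad, shallow artifacts still get through. Choose 6, with centralization and GC correction enabled and Fuzzy Zero disabled. Accept two probes or more with an absolute mean log2 ratio above 0.3. Next, keep calls in which a third of the probes hit +0.5 for duplications or −0.8 for deletions, insisting on two for your three-probe calls. Have two readers go through all the profiles, including targets without calls, and verify by qPCR whatever you intend to report.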